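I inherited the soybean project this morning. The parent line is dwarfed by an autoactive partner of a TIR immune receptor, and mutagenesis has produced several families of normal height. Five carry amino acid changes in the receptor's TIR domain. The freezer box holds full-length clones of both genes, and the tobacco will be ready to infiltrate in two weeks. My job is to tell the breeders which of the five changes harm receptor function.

Ordinarily I would coexpress each full-length mutant with the autoactive partner, but an overexpressed pair can kill tissue despite a faulty TIR domain. I could end up clearing a real suppressor, and trying more triggers would not protect me.

So I need the domain on its own too. First I must find a tagged wild-type TIR fragment that reliably kills tobacco cells. Without one, this extra test is unavailable. Then I will put all five changes into both fragment and whole receptor.

The fragments go in alone, beside wild-type fragment and GFP controls, for scoring around day three. The whole receptors go in with the autoactive partner, and separately with the normal partner and its effector, if known. I will sample both formats for immunoblots before collapse.

My rule is that reproducibly weaker death in either format, with normal protein, means impairment, even when only the fragment fails. Support for this comes from Arabidopsis RPS4 and is slim, so I want soybean crosses for any split verdicts or apparently harmless changes.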